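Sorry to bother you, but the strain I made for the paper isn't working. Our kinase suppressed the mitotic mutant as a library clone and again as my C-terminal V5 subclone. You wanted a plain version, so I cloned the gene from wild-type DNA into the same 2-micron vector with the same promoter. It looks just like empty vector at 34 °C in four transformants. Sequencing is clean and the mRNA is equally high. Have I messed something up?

I doubt you've messed anything up. My best guess is that both working constructs have an altered C terminus, and extra normal kinase doesn't suppress. If the library insert ends inside the gene, even by a codon or two, translation continues into the vector and adds a foreign tail. V5 also adds a tail and could have the same effect, perhaps by changing stability, regulation or binding, none of which need show in the mRNA. Alternatively, if the V5 version was made from the library clone, both may carry a mutation.

First, sequence all three plasmids in full and align them with each other and the reference, since "clean" can just mean matching the intended template. Look at the library junctions, start and stop codons, and any strain polymorphisms. If the ORF enters the vector, translate to the first stop.

If there is an internal coding difference, put it into your plain construct and revert it in the V5 one. If the library ORF is truncated, recreate that exact end, including the vector-encoded residues. In the same round, add a stop just before V5 in the working subclone, and add V5 and, separately, an unrelated tail to your wild-type gene, keeping the promoter and 3' UTR identical. That separates tag from sequence, and rescue with different tails would mean that altering the end is what matters. Spot everything on the same plates as the original plasmids and empty vector at permissive temperature and 32 to 35 °C, since a weak effect can vanish within a degree.

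If neither the tail nor a mutation explains it, compare protein levels and move the plain ORF into the working backbone. Let's hold the claim that wild-type overexpression suppresses and report the exact alleles that do. An activated allele could make the paper more interesting, and a kinase-dead version of a working construct, at similar protein levels, would show whether rescue needs catalysis.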